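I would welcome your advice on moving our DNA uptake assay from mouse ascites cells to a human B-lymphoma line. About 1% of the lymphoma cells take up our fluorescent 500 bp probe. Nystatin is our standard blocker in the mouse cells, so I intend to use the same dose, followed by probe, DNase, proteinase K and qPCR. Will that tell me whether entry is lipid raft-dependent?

Reusing a familiar blocker assumes it behaves alike everywhere, but nystatin can lower the stripped signal in one tumor and raise it severalfold in another. With 1% uptake, added signal easily hides inhibition.

Titrate several raft inhibitors, include impermeant dye with the probe, and compare against vehicle by flow. If dye-stained cells contain considerable probe, try lowering doses, switching drugs or sorting intact cells first. If not, continue, stripping and imaging dye-negative cells to check entry whenever labeling or qPCR climbs. Report an unexplained large rise as leaving raft dependence untested.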